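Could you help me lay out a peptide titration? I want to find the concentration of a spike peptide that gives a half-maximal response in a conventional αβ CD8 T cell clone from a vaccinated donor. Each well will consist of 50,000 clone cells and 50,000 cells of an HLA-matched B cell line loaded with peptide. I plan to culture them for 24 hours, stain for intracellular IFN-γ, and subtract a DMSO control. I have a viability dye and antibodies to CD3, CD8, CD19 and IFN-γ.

Your design will answer the question. A 24-hour spike stimulation causes trouble in PBMCs from vaccinated people, where MAIT, γδ T, NK and other bystander cells come to account for most of the IFN-γ+ events, and DMSO subtraction leaves them in. Your wells hold just one conventional clone and its presenting line. Those lineages are absent, and every T cell carries the same receptor, so standard gating gives you the clone's response.

1. Prepare a peptide series wide enough to reach both plateaus. Tenfold steps from 10 μM down to 1 pM are a reasonable start. Hold DMSO at the same concentration throughout, below 1% v/v.
2. Load separate aliquots of B cells with each dilution for an hour at 37 °C, and wash them. Treat one more aliquot with DMSO alone.
3. Combine 50,000 B cells with 50,000 clone cells per well in a U-bottom plate, setting up each condition in triplicate.
4. Culture for 24 hours. At hour 20, add brefeldin A to 5 μg/ml and monensin to 2 μM.
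5. Stain with the viability dye and surface antibodies. Then fix, permeabilise and stain for IFN-γ.
6. Select live single cells, set aside the CD19+ B cells, and gate the CD3+ CD8+ clone. Draw this gate generously, as strong stimulation lowers surface CD3.
7. Record the IFN-γ+ percentage in each well, using one threshold for the whole plate, and subtract the mean of the DMSO wells.
8. Fit the corrected values to a four-parameter logistic curve: response = bottom + (top − bottom) / (1 + (EC50 / concentration)^h), where h is the slope parameter.

Report the fitted EC50 and its confidence interval as the loading concentration that gives a half-maximal IFN-γ response in your 24-hour assay.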